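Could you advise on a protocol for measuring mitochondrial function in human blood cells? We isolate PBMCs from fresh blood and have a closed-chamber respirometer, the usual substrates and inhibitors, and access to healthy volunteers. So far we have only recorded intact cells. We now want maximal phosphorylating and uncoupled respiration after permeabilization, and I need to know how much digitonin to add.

The natural first move is to add digitonin over rotenone, succinate and ADP until respiration peaks. With PBMCs, this produces a biphasic curve whose highest point calls for too much detergent. Carried into a full assay, that amount drags the uncoupled rate, E, beneath the phosphorylating rate, P.

Use the curve only to pick lower candidates, such as 2, 3, 4, 5 and 6 µg per million cells. Test each in its own chamber with at least 5 million healthy cells/mL, within 24 hours of collection. Incubate with digitonin, pyruvate and malate for about 15 minutes, then read P after ADP, glutamate and succinate. Read E after gradual FCCP additions, without oligomycin. Deduct whatever respiration survives rotenone and antimycin A.

Adopt the candidate that brings E/P closest to 1 without sacrificing either rate. Underdosed cells admit FCCP but little ADP, so P reads low. Overdosed cells lose E and eventually P too. Expect an answer around 3–6 µg per million cells, although that range rests on limited evidence and your own runs should decide.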